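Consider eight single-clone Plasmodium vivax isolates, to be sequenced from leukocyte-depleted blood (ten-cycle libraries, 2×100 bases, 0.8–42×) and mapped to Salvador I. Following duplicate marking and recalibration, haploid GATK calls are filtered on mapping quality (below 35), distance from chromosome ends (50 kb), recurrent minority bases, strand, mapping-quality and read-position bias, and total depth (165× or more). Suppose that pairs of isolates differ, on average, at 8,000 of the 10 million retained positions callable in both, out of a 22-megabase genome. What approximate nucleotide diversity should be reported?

Let's start with what this kind of calling relies on. GATK grew up on human data, with known ploidy, one genotype per sample and reads that mostly map uniquely. Blood-stage parasites are haploid and these isolates are single clones, so haploid calling fits. Unique mapping is less assured, because P. vivax has large, variable multi-copy gene families.

Could mis-mapping and sequencing errors then be inflating our count? Many of those families lie near chromosome ends, which we have removed. The mapping-quality, excess-depth and recurrent-minority-base filters target the remaining paralogs, while the bias filters catch many systematic errors. The 0.8× isolate is our weakest, since a single read cannot be checked against another. But to inflate the estimate by even a quarter, we would need 1,600 of the 8,000 differences to be false, or one per roughly 6,000 retained bases. High-quality calls after this filtering are unlikely to average that badly, although pairs involving the thinnest sample may run somewhat high.

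We also need the right denominator. Differences can only be seen where both isolates are callable, so dividing by 22 megabases would count unobserved sequence as identical and understate diversity more than twofold. Nucleotide diversity is already defined as the mean pairwise difference per site, so we need no further factor for ploidy or sample size.

That gives us 8,000 divided by 10 million. We should report a nucleotide diversity of about 8 × 10⁻⁴ per site, or 0.08%, for the retained, callable genome, which excludes the more variable subtelomeres.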